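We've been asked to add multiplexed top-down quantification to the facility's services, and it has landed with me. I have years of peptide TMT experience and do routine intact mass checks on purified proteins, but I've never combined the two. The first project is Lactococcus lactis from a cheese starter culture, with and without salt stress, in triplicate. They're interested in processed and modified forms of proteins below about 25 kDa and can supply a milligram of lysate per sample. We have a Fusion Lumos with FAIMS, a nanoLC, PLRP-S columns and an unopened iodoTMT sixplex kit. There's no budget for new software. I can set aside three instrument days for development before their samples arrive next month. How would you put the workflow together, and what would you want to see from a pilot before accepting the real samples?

Check their targets for cysteine first, because iodoTMT will miss the many small lactococcal proteins without it. If key targets lack it, go label-free.

Otherwise, denature 100 µg per sample at pH 8, reduce with 5 mM TCEP and label for an hour at 37 °C in darkness. Quench with DTT, pool, isolate proteins below 30 kDa by PEPPI gel extraction and remove the SDS. Run 90 minute PLRP-S gradients with 120,000 resolution MS1 and paired scans, starting near 25% CID for identification and 80% HCD for reporters. Intact proteoforms release reporters poorly at sequencing energies, even with stepped HCD. Free TopFD and TopPIC handle identification, with scripted reporter extraction from mzML.

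Give one day each to labeling and collision energy, FAIMS voltages, and known lysate mixtures. Optimize for the number with all six reporters, since accurate ratios can hide a poor yield, and provisionally expect that for just over half of cysteine-containing identifications. I'd accept samples given over 90% complete labeling, CVs below 20%, fourfold changes recovered within 25% and their priority proteins quantified.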